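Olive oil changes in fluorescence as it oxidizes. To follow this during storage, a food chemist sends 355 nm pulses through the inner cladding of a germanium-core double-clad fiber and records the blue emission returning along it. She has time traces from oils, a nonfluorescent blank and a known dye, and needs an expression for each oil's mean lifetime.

Light generated a distance x along the fiber returns at 2nx/c, where n is the group index and c is light's vacuum speed. The fiber's own fluorescence arises mainly near x = 0, whereas oil emits at the tip. With 1.6 m of fiber, these spectrally overlapping signals therefore arrive 16 ns apart.

Averaging both underestimates the lifetime, so sum the baseline-subtracted signal I over the complete later pulse alone: τ = ΣtI/ΣI − t₀. Choose t₀ to reproduce the dye's lifetime. Evidence covers one instrument, so check that the blank is flat there.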